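How much do I know about a stock beyond its label? I've been reading about pESC-LEU, a yeast plasmid with an easily missed transfer RNA gene beside its selection marker. By an unsettled mechanism, that gene reportedly hinders the incorporation of a cross-linking amino acid, so proteins that touch can seem not to.

Then there are the mice used for dengue work, which lack interferon receptors. An antiviral that works in normal cells can fail in them, possibly because it needs interferon signaling. In both cases, a peculiarity of the stock may get recorded as a finding about the thing tested.

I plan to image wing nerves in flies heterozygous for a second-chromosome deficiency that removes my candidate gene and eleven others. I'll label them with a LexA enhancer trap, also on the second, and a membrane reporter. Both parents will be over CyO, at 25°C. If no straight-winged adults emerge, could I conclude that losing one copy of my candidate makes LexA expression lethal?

I'd be trusting a label too, and charging any hidden damage to my variable. The trap is my plasmid or mouse. If it disrupts an essential gene that the deficiency removes, those flies have no good copy, and I'd be inventing a sensitivity to LexA.

That's only a suspicion for this line, but it does happen with 109-30-Gal4. That driver sits in *sickie* (*sick*) and fails to complement lethal sick^NP0608, so it counts as a mutant chromosome, and the expected third of adults falls to about zero. I'll map my insertion by splinkerette PCR, compare its position with the deficiency's breakpoints, and cross it to an independent lethal allele of its host gene. If they fail to complement, I'll label the nerves with a driver inserted elsewhere.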